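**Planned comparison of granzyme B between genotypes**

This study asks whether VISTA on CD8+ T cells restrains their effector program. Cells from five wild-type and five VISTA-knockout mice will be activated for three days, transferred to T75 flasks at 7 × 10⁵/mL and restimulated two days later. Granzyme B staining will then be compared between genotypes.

The transfer at 7 × 10⁵/mL risks making wild-type cells VISTA-negative too. Although activation can raise VISTA, reseeding under roughly 3 × 10⁶/mL removes it within a day, a loss easily blamed on activation itself. Dense cultures preserve it for at least 72 hours. We will therefore keep both genotypes in 96-well plates at 6 × 10⁵ live cells per 200 µL through restimulation. Since the cutoff is tentative, we will interpret a null difference only if wild-type cells stain above knockouts for VISTA at restimulation and harvest.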